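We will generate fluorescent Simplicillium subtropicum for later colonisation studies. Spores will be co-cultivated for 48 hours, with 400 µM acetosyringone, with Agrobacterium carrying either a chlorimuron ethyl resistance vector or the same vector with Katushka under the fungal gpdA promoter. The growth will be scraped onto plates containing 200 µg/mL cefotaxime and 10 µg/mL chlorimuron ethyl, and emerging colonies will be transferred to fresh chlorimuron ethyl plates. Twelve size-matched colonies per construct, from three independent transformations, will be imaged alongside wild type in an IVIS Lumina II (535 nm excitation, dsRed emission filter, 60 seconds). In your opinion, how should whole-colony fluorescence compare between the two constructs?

The camera records any light passing the dsRed filter under 535 nm illumination, whether it comes from Katushka, the fungus, the agar or surviving bacteria. Katushka has excitation and emission maxima near 588 and 635 nm. The chosen excitation falls on its shoulder, and the filter, covering roughly 575 to 650 nm, collects a useful part of its emission. The mismatch costs some signal, but strong gpdA expression and a 60-second exposure should comfortably compensate.

Residual Agrobacterium deserves consideration because it carries the reporter, and the second plates are not stated to contain cefotaxime. To mimic transformation, however, bacteria would have to survive the first selection, accumulate across the colonies and express substantial protein from a fungal promoter. Any bacterial expression should be weak, and cefotaxime followed by transfer should leave little bacterial biomass. Contamination sufficient to matter would probably appear as slimy growth with patchy fluorescence, rather than signal following the mycelium.

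Autofluorescence from hyphae and medium will be present, and can vary with colony thickness. It would mislead only if it rivalled the reporter or differed systematically between constructs. The size-matched, resistance-only colonies have undergone the same transformation and selection, so they measure this background well. If Katushka were not expressed, both sets would look alike and broadly resemble wild type. A pale fungus such as Simplicillium is also unlikely to hide much signal through pigment absorption.

The Katushka colonies should therefore be clearly brighter as a group, with resistance-only colonies near wild-type background. Brightness will vary with insertion site and copy number, and an occasional resistant colony may be dark because its reporter is truncated or silenced. Compare background-subtracted radiant efficiency over equal areas in unsaturated images, then choose bright, stable, single-spore isolates for the colonisation work.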